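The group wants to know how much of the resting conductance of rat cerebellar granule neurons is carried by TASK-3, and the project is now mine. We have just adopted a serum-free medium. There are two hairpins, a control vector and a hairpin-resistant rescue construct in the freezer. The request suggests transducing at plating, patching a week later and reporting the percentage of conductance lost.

The decision that matters most is when to record. Mouse granule neurons are still changing electrically at days 8–10 and settle at about two weeks, when DPP6 knockdown, which removes a TASK-3-like current, has a much larger effect. If my current also develops late, a week-old culture will understate it. Matched controls and capacitance normalisation cannot reveal current that is not there yet. That guidance is qualitative, and my species, medium and target differ, so I need to locate the plateau myself.

1. I will pilot control and knockdown cells at roughly days 10, 14 and 18 from plating, going later if they are still changing.

2. I will judge maturity in controls. They should fire strongly and repetitively without sodium channel blockers, and their resting potential and input resistance should no longer trend across days.

3. I will fix the window before the main comparison and plan feeding and spare coverslips backwards from it. If I need more cells, I will make more preparations instead of starting sooner.

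4. I will interleave every condition, measuring G = ΔI/ΔV with small steps near rest, along with capacitance, resting potential and threshold current. The percentage lost is 100 × (control G − knockdown G)/control G.

5. I will look for depolarisation, higher input resistance and lower threshold current with unchanged capacitance. Two effective hairpins may tie near a floor, which I will estimate from these cells.

6. I will check that the control-minus-knockdown current rectifies outwardly and reverses near the potassium equilibrium potential. Sensitivity to pH 6.0, zinc or muscarine should largely disappear, and the resistant construct should restore resting properties. I will judge acid block by conductance, since low pH also blocks sodium channels and confounds threshold.

My report will state the recording ages. It will not attribute any growth in the effect solely to maturation, because older cells have also had the hairpin longer.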